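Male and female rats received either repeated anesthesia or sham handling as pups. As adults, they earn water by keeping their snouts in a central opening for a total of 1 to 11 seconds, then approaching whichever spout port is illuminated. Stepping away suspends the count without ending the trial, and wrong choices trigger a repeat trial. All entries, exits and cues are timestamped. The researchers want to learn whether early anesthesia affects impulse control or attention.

**1. Which behaviors should count as impulsive, and why are early spout visits insufficient?**

Two behaviors should count. In a false alarm, the rat enters a spout port before the light. In a premature initiation, it pulls out early but comes straight back without visiting a spout. Initiations require little effort and tend to be several times more numerous. Dismissing them as fidgeting can make an impaired group look normal, so each behavior is a main outcome.

**2. How do the timestamps become a group comparison?**

Sort all pre-cue withdrawals by what happened next. Without knowing treatment, examine their durations and choose cutoffs for flicker and prolonged disengagement. Verify these on video where possible, because overfiltering removes true initiations. Discard the repeat trials and divide each animal's two counts by its trial total, letting one trial contribute multiple events.

Plot the rates against scheduled hold. Analyze short and long holds separately, using a boundary fixed in advance, such as four seconds, so easy trials do not mask a deficit. Test treatment, hold length and their interaction, allowing for sex, repeated measures and any shared litters. Check for influential animals, and compare completed trials and mean reaction times for signs of learning, motivational or motor problems.

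**3. How is attention assessed, and what belongs in the report?**

Errors and omissions may be too scarce to reveal lapses. Calculate reaction-time skewness for each rat and hold category as n × Σ(x − mean)³ / [(n − 1)(n − 2)s³]. Here x is a reaction time, n is the number of trials and s is the sample standard deviation. Make sure high values rest on more than one slow trial.

Report skewness separately from both impulsivity rates. Initiations have not been shown to be more sensitive in every setting, and assessing a contribution from hyperactivity requires an independent activity measure.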